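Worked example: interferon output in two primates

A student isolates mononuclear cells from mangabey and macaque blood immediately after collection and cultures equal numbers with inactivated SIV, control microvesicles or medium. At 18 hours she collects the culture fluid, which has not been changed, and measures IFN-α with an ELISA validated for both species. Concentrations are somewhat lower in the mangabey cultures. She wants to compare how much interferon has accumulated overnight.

A hasty comparison of these species can mistake a short-lived response for an absent one. That happens in intracellular staining when brefeldin A is added late. Mangabey IFN-α expression is high by 2 hours and recedes before macaque expression does, so the early product escapes detection unless secretion is stopped at about 2 hours.

This student, however, measured the culture fluid. Interferon released early went into the very sample she assayed, and there is no secretion block to reschedule. Adding one would suppress her signal. The ordinary analysis is appropriate.

She should read each sample against the standard curve, multiply by its dilution factor and average the replicate wells. After confirming that medium-only values are low, she subtracts each animal's microvesicle value from its virus value. She then compares the species with the animal as the unit of replication, reporting the difference and its confidence interval.

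If that analysis supports a difference, she can conclude that less IFN-α accumulated in mangabey cultures over 18 hours, which answers the question she asked.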